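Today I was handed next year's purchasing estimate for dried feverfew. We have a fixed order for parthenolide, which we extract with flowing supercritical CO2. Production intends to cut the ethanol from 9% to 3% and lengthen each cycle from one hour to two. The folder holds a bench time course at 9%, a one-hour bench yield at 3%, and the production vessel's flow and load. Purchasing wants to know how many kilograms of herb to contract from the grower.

The herb requirement is the order divided by recovered product per kilogram, so everything rests on the two-hour yield at 3%. Nothing in this folder measures that.

I could borrow the plateau from the 9% curve and fit a slower rate through the single 3% point. But that assumes all the missing product is merely late. Less ethanol can lower the plateau, in which case I would buy too little. Assuming no further gain is also unsafe, because weaker fluids sometimes nearly catch up. Experience elsewhere is mixed, and I need to see what our feverfew does.

First, I will request replicated, timed fractions at both ethanol levels for at least two hours, with the assay calibrated for the dilute tail.

Next, I will plot cumulative yield per gram, without normalizing to the endpoints, against F = flow × time / herb mass. I will fit Y = A × (1 − exp(−kF)) to each condition, keeping both the plateau A and the rate constant k separate unless the curves converge.

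Then I will multiply the one-hour yield ratio, 3% over 9%, by the factor that the 3% run gains in its second hour. That factor is roughly 1.1 if the curve is already flat. Otherwise, it must come from the late fractions. If the plateau looks low, I will have the residue rerun at 9% to see whether product remains.

I also need production's F. A large vessel receiving less solvent per gram may still be on the rising part when the bench unit has finished. I will read the 3% curve at that F and confirm it with a production batch.

Finally, I will divide the order by that yield, allowing for purification losses and lot variation. Half the yield means twice the herb. If that wipes out the ethanol savings, I will propose testing ethanol and temperature together to find a higher plateau before we sign.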